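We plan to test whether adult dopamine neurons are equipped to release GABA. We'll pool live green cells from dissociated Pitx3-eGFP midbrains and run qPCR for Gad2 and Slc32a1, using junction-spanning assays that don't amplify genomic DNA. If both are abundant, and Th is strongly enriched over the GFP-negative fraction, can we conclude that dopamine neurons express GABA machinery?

Your assay design disposes of the usual concern, stray DNA. My hesitation is that you'd infer co-expression from a pool chosen by one marker. When two populations answer to one label, their separate properties appear to belong together. In pharmacology, the supposed Gs sensor Nb37 also responds to Gq/11 signalling, so one pathway gets credit for both.

Pitx3-eGFP likewise includes neurons low in dopamine transporter (Dat), about half of them non-dopaminergic and some apparently GABAergic. Those could supply your Gad2 while their neighbours supply Th. Adult isolation can also swell the Dat-low share from roughly a tenth to over half, though yours may differ.

You could conclude only that Pitx3-expressing neurons contain these transcripts. To go further, index-sort and sequence single cells, looking for the GABA genes in cells that co-express Th, Slc18a2 and Slc6a3. Keep Dat-low clusters separate, and take each group's abundance from age-matched sections that include the midline.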